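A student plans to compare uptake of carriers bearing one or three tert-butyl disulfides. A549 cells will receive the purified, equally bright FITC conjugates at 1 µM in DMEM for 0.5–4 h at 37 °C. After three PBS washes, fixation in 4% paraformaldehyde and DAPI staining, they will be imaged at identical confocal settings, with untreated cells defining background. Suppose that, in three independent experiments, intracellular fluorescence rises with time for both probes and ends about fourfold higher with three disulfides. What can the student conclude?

The student can conclude that both conjugates accumulate in A549 cells over time, and that the carrier with three tert-butyl disulfides delivers about four times as much retained label by 4 h at 1 µM.

Could fluorescein itself be responsible by entering or sticking to the cells? To explain the difference, it would have to do so far more in one group, yet both probes carry the same dye at the same concentration and brightness. Fluorescein is also negatively charged at the pH of the medium and crosses membranes poorly. Purification removes free dye, the washes remove loosely bound probe, and confocal sectioning distinguishes the cell interior from its surface. Any small contribution shared by both probes would pull their ratio towards one, so it could not create a fourfold advantage.

With identical imaging settings, background defined by untreated cells and agreement across three independent experiments, the difference can reasonably be credited to the carrier. The version with three disulfides is the more effective one under these conditions.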